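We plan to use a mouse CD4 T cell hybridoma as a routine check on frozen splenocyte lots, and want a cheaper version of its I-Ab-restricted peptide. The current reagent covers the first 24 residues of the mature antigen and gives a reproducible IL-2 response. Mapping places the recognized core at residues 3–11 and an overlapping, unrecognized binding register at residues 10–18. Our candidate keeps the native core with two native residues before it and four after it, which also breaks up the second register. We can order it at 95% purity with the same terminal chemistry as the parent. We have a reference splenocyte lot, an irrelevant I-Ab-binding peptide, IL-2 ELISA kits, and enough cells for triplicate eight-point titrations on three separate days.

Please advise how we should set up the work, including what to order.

Your candidate works out to residues 1–15, and it looks like a sensible choice. It keeps the parent's exact N-terminus, the whole core and four downstream residues, which should cover the flanking positions a T cell receptor is likely to sense. Dependence on something beyond residue 15 is possible, but I think it unlikely, and your titration would reveal it. Only six of the second register's nine residues remain, so that register should no longer compete appreciably.

Losing that competition, or needing less trimming, could make the short peptide more potent. For a lot check, this matters because a saturating dose might let weak splenocytes pass. Eight threefold steps span about 2,000-fold, which should accommodate a shift of severalfold and still show the rising part of both curves. The peptides weigh roughly 1.7 and 2.6 kDa, so equal masses would give about 60% more molecules of the candidate, and the comparison belongs in molar units. A 15-mer will say little about antigen processing, but the 24-mer may also load directly at the cell surface, so it was never a dependable test of that.

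I see no need for higher purity or a panel of truncations, since you already have a mapped core and an irrelevant peptide to check specificity. Supply is no constraint either. A 200 µL well at 10 µM takes about 3.4 µg, so a triplicate dilution series uses around 15 µg, and a few milligrams will cover validation and a great many lot checks.

Order about 5 mg of residues 1–15 at 95% purity with the parent's terminal chemistry. Titrate it beside the parent on the reference lot over the three planned days, including the irrelevant peptide. If it gives a reproducible curve with a comparable maximum, adopt it at a concentration near its own half-maximal response and judge each new lot against the reference.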